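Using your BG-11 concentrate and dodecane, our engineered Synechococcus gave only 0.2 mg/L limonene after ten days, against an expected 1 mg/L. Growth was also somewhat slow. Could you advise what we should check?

Please check light and carbon supply first, since a shortage of either would explain both slow growth and low limonene. Compare your conditions with those behind the 1 mg/L figure, especially whether it used added CO2. For PCC 7942, try 30 °C and 50 to 100 µmol photons/m²/s with 1 to 2% CO2, or 10 to 20 mM bicarbonate buffered near pH 8.

Next, confirm that the concentrate was diluted to 1×, shows no precipitate, and received any supplements on its label. If your strain is PCC 7002, use A+ medium with vitamin B12.

If growth recovers but the titer doesn't, check the inducer and antibiotic, then restart from frozen stock and sequence the construct, as production can be lost during passaging. Limonene also escapes with aeration, so use a 10% overlay, avoid vigorous bubbling, and store samples cold in sealed glass. Prepare standards in dodecane, remembering that at 10%, a 1 mg/L titer reads as 10 mg/L in the overlay.

To separate these in one run, compare duplicate flasks under current conditions, with extra carbon, with more light, and without dodecane. Include a cell-free flask spiked with limonene to measure recovery. If growth improves only without dodecane, try a fresh bottle of at least 99% purity. If nothing helps, compare independently prepared BG-11 and send us both product lot numbers.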